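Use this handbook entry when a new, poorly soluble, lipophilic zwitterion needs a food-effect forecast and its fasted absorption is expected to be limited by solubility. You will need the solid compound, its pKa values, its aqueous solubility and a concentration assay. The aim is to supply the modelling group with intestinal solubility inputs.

In GSK3640254, oleic acid roughly halves fasted solubility, and standard FaSSIF/FeSSIF partition coefficients overpredict fasted exposure, understating the food effect despite reasonable fed predictions. Including oleic acid and cholesterol improves the fasted forecast without capturing fed solubility's pH dependence.

Why the overprediction? Media lacking oleic acid probably exaggerate how much drug micelles hold, and a fitting artefact may contribute. The steps below don't depend on settling that.

1. Prepare standard and supplemented media, because the benefit isn't established for other zwitterions. Use bile salt/phosphatidylcholine at 3/0.75 mM fasted and 15/3.75 mM fed. Supplement with oleic acid/cholesterol at 0.53/0.027 and 6.5/0.72 mg/mL, respectively.
2. Measure all four in replicate after 24 hours at 37 °C, at pH 6.5 fasted and about pH 5 fed, to match the conditions being fitted.
3. If the versions agree within replicate error in both states, keep standard media, since the coefficients would barely move.
4. Otherwise, fit neutral and ionized coefficients to the supplemented pair alone, because pooling blends unlike conditions. Compare fitted with measured fasted solubility, and start modelling with that set.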